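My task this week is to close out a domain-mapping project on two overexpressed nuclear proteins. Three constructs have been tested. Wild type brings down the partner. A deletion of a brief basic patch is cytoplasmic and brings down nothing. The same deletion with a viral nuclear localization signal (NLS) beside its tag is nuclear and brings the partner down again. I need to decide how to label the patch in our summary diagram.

What stands out is that the piece we added resembles the piece we removed. Both are short and basic, so none of our constructs has put the protein in the nucleus without such a motif. If the partner accepts either one, the rescue would look just as it does now. Sitting out by the tag need not keep the new signal from reaching the partner. Today's label must therefore read "required for import, binding role unresolved."

Turning the entire patch into alanines would only give me another cytoplasmic protein in need of rescue. The useful change is one that import barely notices.

I will begin by finding the four-residue core of the classical monopartite NLS within the patch. Importin leans on the basic first, second and fourth residues, which leaves the third for me to vary. Should the signal prove bipartite or nonclassical, I will have to identify its tolerant positions first.

Next come two substitutions at that third residue, in the full-length protein with no viral signal. One is alanine. The other is milder, preferably copied from the NLS of a nuclear paralog that associates poorly.

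Once imaging shows that each is nuclear, I will run them in one co-IP with wild type and the deletion. Losing the partner would implicate the patch beyond import, regardless of the rescue. Keeping it would clear only those substitutions, since the basic residues might have two roles.

Finally, I will try the reverse, editing the paralog's own NLS into our patch at every candidate site and checking that localization holds. Improved association would add weight. A blank could merely mean that a nearby domain is in the way.

I should stay modest. Support for this concern is slim, and the swapping of motifs is a hypothesis. Neighboring sequence may contribute, and these experiments cannot demonstrate direct contact or relevance in the native organism.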